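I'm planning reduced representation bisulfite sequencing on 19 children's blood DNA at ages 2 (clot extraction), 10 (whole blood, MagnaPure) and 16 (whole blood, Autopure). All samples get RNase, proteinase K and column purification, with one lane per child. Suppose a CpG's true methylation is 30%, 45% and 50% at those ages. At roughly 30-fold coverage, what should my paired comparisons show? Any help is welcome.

At 30-fold coverage, read sampling gives each measurement a standard deviation of roughly 8 to 9 percentage points. A within-child difference therefore carries about 12 to 13 points of noise, and the mean across 19 children has a standard error near 3 points. Variation in children's trajectories will add to that, while keeping each child in one lane largely cancels lane effects.

Extraction method tracks age exactly, so any extraction bias would look like an age effect. However, methylation is a stable covalent mark that these methods neither add nor remove. Residual protein could impair MspI digestion or bisulfite conversion, but the shared proteinase K and column cleanup largely removes that difference. Turning 30% into 45% would require about a fifth of unmethylated cytosines to escape conversion, or nearly twofold preferential recovery of methylated copies. Neither is plausible with reasonably intact, purified DNA, and non-CpG cytosines will show conversion efficiency directly.

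Blood also shifts from lymphocytes towards neutrophils during childhood. That could account for a substantial change at a lineage-specific CpG, but it affects the explanation for the stated true values, not their measurement.

The paired comparisons should therefore show increases of about 15 points from age 2 to 10, 20 points from 2 to 16, and 5 points from 10 to 16, each with a 95% interval of roughly plus or minus 6 points or somewhat wider. The first two should be clear at a prespecified CpG, with t statistics of roughly 5 and 7 under read sampling alone, although genome-wide significance is less assured. The last will reach p below 0.05 only about a third of the time, and many children will show an apparent fall by chance. Expect a clear early rise followed by a small, usually unresolved one, which would not establish a plateau.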